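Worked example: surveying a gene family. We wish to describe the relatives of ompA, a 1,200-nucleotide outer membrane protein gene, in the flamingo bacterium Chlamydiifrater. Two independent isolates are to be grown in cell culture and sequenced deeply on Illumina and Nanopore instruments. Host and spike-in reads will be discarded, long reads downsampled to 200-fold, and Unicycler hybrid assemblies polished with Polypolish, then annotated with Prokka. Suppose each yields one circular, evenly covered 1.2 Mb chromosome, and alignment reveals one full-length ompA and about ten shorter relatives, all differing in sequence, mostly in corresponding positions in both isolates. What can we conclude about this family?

My first question is whether agreement between the isolates could be misleading. They differ biologically but share a pipeline, so a systematic error would recur in both. Could assembly have manufactured the relatives? That would require about ten distinct sequences to be misplaced in largely matching positions. Nanopore reads routinely span several kilobases, easily anchoring genes this size in their flanks, and sequence differences make the copies easier to separate. Even coverage also argues against substantial collapse or false duplication, while leftover host or spike-in DNA would hardly resemble ompA.

I also wonder about comparing short copies with a full-length gene, since residual indels could make Prokka truncate them, and repeats can polish less well than unique sequence. But Unicycler builds mainly on accurate Illumina sequence, and Polypolish considers all alignments of each read, which helps in repeats. An occasional wrong start or frameshift is possible, but ten artificially shortened genes are very unlikely.

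I would conclude that both isolates carry a real, expanded ompA-like family, with one full-length gene and about ten shorter, diverged paralogues. Their mostly shared positions suggest that much of the duplication preceded the isolates' divergence. Whether the shorter copies are expressed, functional or decaying remains open.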